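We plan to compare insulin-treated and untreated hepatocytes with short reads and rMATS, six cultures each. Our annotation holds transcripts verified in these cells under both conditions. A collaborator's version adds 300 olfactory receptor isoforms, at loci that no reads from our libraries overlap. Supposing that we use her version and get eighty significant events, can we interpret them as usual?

Adding absent items to the set being tested can produce findings about things that don't exist, probably because they share signal with things that do. With rMATS, unexpressed isoforms in active genes can add real and false events alike, and since strict P values leave some false ones, both paths need checking.

For that to happen, the added structures must have reads to draw on. Yours lie in silent genes with no overlapping reads, so their templates stay empty and can't become significant.

Your eighty events would come from the transcripts already verified. Use her file, apply your normal false discovery rate and effect-size thresholds, and interpret them as insulin-associated splicing changes.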